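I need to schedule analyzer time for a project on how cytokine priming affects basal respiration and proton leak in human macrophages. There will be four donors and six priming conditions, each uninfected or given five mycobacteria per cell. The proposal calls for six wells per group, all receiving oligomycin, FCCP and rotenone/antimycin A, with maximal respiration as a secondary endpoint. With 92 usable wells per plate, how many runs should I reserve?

Seventy-two wells per donor suggests four runs, but that arithmetic assumes that a well can be stimulated first and still reveal its resting background afterward. When stimulation changes the background, the original value is lost, and no later analysis can recover it.

That applies here. After FCCP and the inhibitors, heavily infected macrophages can use more oxygen than they did at baseline, probably because they mount an oxidative burst. My two main endpoints would be too small, perhaps negative. I suspect that priming could change the size of this error too, so I might spend all the donor cells and rank the cytokines wrongly.

The schedule must make room for matched wells in which FCCP is never injected, since they provide the non-mitochondrial rate for basal respiration and leak. Each group needs six of these, given vehicle, beside its six standard wells. That makes 144 wells per donor. I'll put three priming conditions on each plate, keeping their infected and uninfected groups and both arms together, and reserve eight runs. For every group, the analysis sheet will average the vehicle wells' normalized minima after rotenone/antimycin A, then subtract that value from the last baseline and from the oligomycin minimum.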